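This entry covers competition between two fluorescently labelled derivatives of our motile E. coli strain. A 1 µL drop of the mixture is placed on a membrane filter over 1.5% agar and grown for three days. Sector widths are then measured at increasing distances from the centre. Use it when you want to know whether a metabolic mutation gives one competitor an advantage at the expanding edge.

1. Examine the parent before labelling it. Sector analysis assumes an evenly advancing front, and unrelated bulges can distort widths. Hard agar is no assurance, because a motile K-12 strain is known to grow asymmetric colonies from single cells on filters, while its flagellin deletion (ΔfliC) grows symmetric ones. Whether the deletion helps colonies founded by a drop remains an open question.

2. Spot about 20 colonies of the parent alone, using the assay's density, membrane and medium. Leaving out the competitor prevents real selection from bending the outline.

3. Compare roundness and size at 24 and 72 hours, to cover both early growth and the scoring age. If the colonies are round and similar, keep the parent.

4. If they are irregular, repeat with a matched ΔfliC strain alongside. This shows whether losing motility and a matrix component buys anything. Projects about flagella should retain them and allow for uneven fronts.

5. If ΔfliC is rounder and less variable, build both competitors and the neutral colour controls in it, so that all share one background.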